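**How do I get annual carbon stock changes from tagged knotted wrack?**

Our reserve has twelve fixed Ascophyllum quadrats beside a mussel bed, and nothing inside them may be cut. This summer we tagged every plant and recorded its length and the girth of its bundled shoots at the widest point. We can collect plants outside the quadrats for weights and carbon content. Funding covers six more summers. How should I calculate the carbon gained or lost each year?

**Best answer**

Change the girth measurement first. Length times maximum circumference squared predicts the mass of clean plants very well, but mussels may settle in your canopy and tie the shoots together with byssus threads. If trapped shells add 10% to girth, estimated mass rises by about a fifth. You would report carbon gained when mussels arrive and lost when they go. Pulling the shoots apart breaks them, causing real losses.

Start a new baseline, this summer if possible:

1. Treat everything on one holdfast as one plant. Measure length, L, from holdfast to longest tip.
2. For plants over 10 cm, measure circumference, c, around all shoots 2–3 cm above the holdfast. Leave tangles alone and record fouling. Keep tape height and tension constant, since errors here are also roughly doubled in the mass estimate.
3. Take only length for plants of 2–10 cm, and count smaller ones.
4. Measure about 200 plants outside the quadrats identically, then harvest, clean and weigh them to get fresh mass, B.
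5. Fit ln(B) = a + b ln(L × c), comparing it with L × c² and length alone. Fit small plants separately on ln(L), and test for different slopes before pooling sites.
6. Back-transform each prediction and multiply by exp(s²/2), where s² is the residual variance. Sum the plants and divide by quadrat area.
7. Multiply by your measured dry-to-fresh mass ratio and the carbon fraction of dry mass. Subtract successive years within each quadrat to get the change in standing carbon.

Expect roughly twice the log-scale scatter that maximum girth gives, so trust quadrat totals over small individual changes. In return, you get a measurement you can take even in the worst mussel year.

The inflation and breakage are known from limited field experience and have not been quantified. You can check them by measuring fouled plants outside the quadrats before and after cleaning. Also remeasure some tagged plants for repeatability, and compare your totals with harvested quadrats nearby.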